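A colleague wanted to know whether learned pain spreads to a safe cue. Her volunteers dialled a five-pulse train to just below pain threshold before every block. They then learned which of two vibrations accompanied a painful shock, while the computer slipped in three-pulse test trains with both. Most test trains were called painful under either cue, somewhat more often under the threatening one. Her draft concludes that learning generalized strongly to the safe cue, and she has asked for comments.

Calibration alone could explain the safe-cue reports. Self-set currents can hurt considerably more when imposed among painful trials, even with a subthreshold target and fewer pulses. Redialling every block does not remove that bias.

Drop the generalization claim, and report conditioning as each person's proportion painful with the threatening cue minus that with the safe cue. Before pursuing generalization, pilot weaker trains within the real sequence until about half hurt across cues. Two pulses is a reasonable but untested start. Include a neutral comparison cue as well.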